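A tenfold dilution into unlabelled medium is supposed to stop trypanosomes from building radioactive amino acids into protein. In some lines they carry on, possibly using an internal reserve, and the fresh label makes protein export look slow.

Yeast offers something similar. An enzyme with a mutated active site can still halt growth when heavily expressed, probably through a trace of catalysis, so catalysis seems irrelevant. In both cases, something turned down is taken to be turned off.

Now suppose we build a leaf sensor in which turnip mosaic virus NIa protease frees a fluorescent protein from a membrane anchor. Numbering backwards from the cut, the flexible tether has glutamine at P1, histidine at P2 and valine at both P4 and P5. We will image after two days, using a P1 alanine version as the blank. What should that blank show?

Our alanine, like the dilution and the damaged active site, is being trusted to stop a process completely. If it doesn't, freed fluorescence builds up in the blank, and subtracting it understates protease activity.

I would expect some release, for a reason you need to be told. NIa favours valine at P4 and a small residue at P1′, just past the cut. Move one residue upstream, and the P5 valine and our new alanine fill those places. That is probably why such a mutant can still be cut, though the evidence is limited to one protein.

So scan the mutant in shifted registers. Since one fits here, make both P2 and P1 alanine and scan again. Tag both ends, and accept the blank only if blots show no fragments with active protease.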